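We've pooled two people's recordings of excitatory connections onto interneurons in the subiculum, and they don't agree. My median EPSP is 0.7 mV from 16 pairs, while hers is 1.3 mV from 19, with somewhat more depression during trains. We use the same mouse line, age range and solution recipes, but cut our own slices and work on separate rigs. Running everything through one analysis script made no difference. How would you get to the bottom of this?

My first bet is that you are sampling different cells. Larger, more depressing EPSPs would follow if she favours fast-spiking interneurons while you include more somatostatin-type cells, whose inputs tend to be weak and facilitating. Position along the subiculum and bursting versus regular-firing presynaptic cells could also contribute.

First, check how firm the difference is. Unitary amplitudes are strongly skewed, and a nearly twofold gap can arise by chance with 16 and 19 pairs. Plot log amplitudes by animal and bootstrap the ratio by animal. Then classify the cells blind to experimenter, using spike width, input resistance, firing pattern and any morphology. Compare depth, soma separation and connection rate too. If the gap disappears within cell classes, agree on selection criteria. If her data simply lack small EPSPs, she may be missing weak connections, so compare noise and average 30–50 sweeps before calling a pair unconnected.

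The next suspect is a real difference in release, most plausibly from calcium or temperature. Identical recipes do not guarantee identical solutions, so check the calcium and magnesium stocks, including which hydrates you weigh. Measure temperature at the slice and flow rate on both rigs. Run the same model cell on each as well, although a gain error would not explain the depression. These checks take an afternoon.

Ask also whether she holds the pyramidal cell longer before measuring, perhaps while searching for partners. Presynaptic dialysis can enlarge EPSPs and deepen depression over 20–30 minutes at some neocortical connections. That may not apply in the subiculum, so look for growth within your recordings and compare the sets at matched times from presynaptic break-in.

If nothing turns up, share one batch of solutions and split each animal's slices between you, alternating who cuts and swapping rigs. A difference that follows the cutter suggests slice angle or health, one that follows the rig suggests bath conditions, and one that follows the patcher suggests selection or timing. A handful of pairs will not resolve this, so make it your routine for the remaining data collection.

Meanwhile, keep both datasets, show the points by experimenter, and include experimenter and cell class in the analysis, with animal as a random effect. Check that your main conclusion holds within each set.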